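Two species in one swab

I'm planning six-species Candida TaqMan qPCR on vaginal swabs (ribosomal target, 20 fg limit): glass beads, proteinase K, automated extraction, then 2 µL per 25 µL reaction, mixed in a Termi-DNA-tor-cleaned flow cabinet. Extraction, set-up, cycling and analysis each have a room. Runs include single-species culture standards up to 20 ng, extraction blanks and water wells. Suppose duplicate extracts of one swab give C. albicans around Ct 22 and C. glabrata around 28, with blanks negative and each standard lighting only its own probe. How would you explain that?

A TaqMan probe gives signal when its matching sequence is amplified, and each species' assay reports its own target, so a swab containing two yeasts lights two probes. Your standards show that even 20 ng of C. albicans DNA does not trigger the C. glabrata probe.

Could the weaker signal be stray DNA from the standards or an earlier run? A 20 fg limit would typically fall at roughly Ct 35 to 38, so Ct 28 represents about a hundred to a thousand times that amount. Reagents carrying that much would light the blanks, and a chance droplet would have to deliver a similar dose to both extracts while missing every control. With separate rooms, agreeing duplicates and negative blanks, contamination is not a realistic explanation.

The swab contains both C. albicans and C. glabrata, a familiar pairing in vaginal samples. The six-cycle gap means roughly 60 times more C. albicans target if the assays perform similarly. Read each against its own standard curve for a better figure, remembering that ribosomal copy number varies, so this only approximates the cell ratio.

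Report both species, with C. albicans predominant. Whether this is colonisation or infection depends on the clinical picture, but the minority species is worth naming because C. glabrata is often less susceptible to fluconazole.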